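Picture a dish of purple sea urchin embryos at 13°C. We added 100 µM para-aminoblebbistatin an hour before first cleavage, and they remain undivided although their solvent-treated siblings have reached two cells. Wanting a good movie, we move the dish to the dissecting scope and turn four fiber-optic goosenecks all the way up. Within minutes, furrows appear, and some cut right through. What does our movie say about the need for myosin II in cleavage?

It cannot show that myosin is dispensable, because filming probably ended the inhibition. You will hear this drug called photostable, yet five to seven minutes of intense white light can release the arrest with no washout. Myosin, actin, septin and anillin are already waiting at the equator, which is probably why constriction follows so quickly.

So repeat the experiment with the culture under foil, and let the solvent controls be your clock. When you need a look, take out 200 to 300 microliters, view it briefly in dim transmitted light, and throw it away. Score or fix only embryos that have stayed dark. A little equatorial flattening is normal.

Then test the explanation. Once controls have cleaved, give one small sample five to seven minutes under your lamps, and keep another dark at the same temperature. Count furrows and finished divisions separately, and watch the thermometer. We think light inactivates the drug, but the evidence is qualitative, comes from one species, and does not exclude a contribution from heat.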